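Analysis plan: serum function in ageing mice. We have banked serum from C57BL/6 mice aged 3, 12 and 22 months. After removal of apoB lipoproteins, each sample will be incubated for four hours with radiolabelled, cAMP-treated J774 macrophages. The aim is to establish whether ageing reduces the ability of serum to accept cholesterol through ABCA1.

With apoB-depleted mouse serum, ABCA1 accounts for only about a tenth of efflux from stimulated J774 cells. We therefore anticipate about 1 percentage point (range 0-2) within a total of 10-12%. Reading the total as largely ABCA1, as is common for human serum, could overstate that route severalfold.

Each serum will be tested in at least triplicate on cells pretreated for 16-18 hours with and without 0.3 mM cpt-cAMP. Efflux will be calculated as 100 × medium counts / (medium + cell counts), less the matching serum-free blank. The primary outcome will be stimulated minus unstimulated efflux, with negative values retained and both totals reported. Lipid-free apoA-I will confirm induction by showing a severalfold rise.

The standard error of each difference will be sqrt(s1²/n1 + s2²/n2), where s is each condition's standard deviation and n its well count. Ages will be compared with mice as replicates. Because the anticipated range rests on limited evidence and may not hold in old animals, a pilot covering all three ages will check it and determine well and animal numbers.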